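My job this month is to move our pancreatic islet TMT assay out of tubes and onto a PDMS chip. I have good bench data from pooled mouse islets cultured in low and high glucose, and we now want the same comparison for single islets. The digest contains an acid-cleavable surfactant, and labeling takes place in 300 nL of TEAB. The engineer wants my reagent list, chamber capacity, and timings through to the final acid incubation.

The usual finish is 15 minutes of hydroxylamine and then formic acid, but that pairing can leave PDMS bubbling and discolored. The darkening suggests polymer damage, and trapped gas could keep an islet's peptides from reaching the outlet. I might be tempted to remove the bicarbonate or raise the pressure, but swapping the quencher comes first. Tris keeps the chambers clear with TEAB still in them.

I will request a line for 200 mM Tris at pH 8, delivering 100 nL for 50 mM final. Its amine needs time to reach and consume the spare TMT, so I am booking an hour of shaking. Next comes 400 nL of 10% formic acid, with 55 minutes at 40 °C to cleave our surfactant. The engineer must allow 800 nL per sample.

Neither the mechanism nor a safe hydroxylamine concentration is established, so I cannot count on simply diluting it. My acceptance test will be a sample-free run with Tris, comparing photographs taken after labeling and after acid. Our tube assay can stay as it is.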